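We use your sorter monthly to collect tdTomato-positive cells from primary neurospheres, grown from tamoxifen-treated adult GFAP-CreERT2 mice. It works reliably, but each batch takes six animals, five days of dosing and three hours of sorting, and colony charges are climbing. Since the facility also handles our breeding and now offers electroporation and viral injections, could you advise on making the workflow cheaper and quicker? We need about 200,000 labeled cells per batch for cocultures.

Your best saving is probably to expand and bank the sorted cells. The tdTomato label is permanent and inherited, so one good preparation could supply several months of cocultures. I wouldn't switch to electroporation, which in adults mostly labels the ependymal layer and gives essentially no labeled spheres, even with a GFAP promoter. Viral injection adds surgery costs and generally labels fewer stem cells than tamoxifen does.

1. Run your next batch as usual, but keep the sorted cells for expansion. Plate at 10,000 to 20,000 cells per mL with 20 ng/mL each of EGF and FGF2.
2. Passage every five to seven days, when spheres reach 100 to 150 µm. Even threefold growth per passage turns 200,000 cells into about five million in three passages.
3. Freeze as small spheres in medium with 10% DMSO, at about 500,000 cells per vial, and store in liquid nitrogen. Test one vial for recovery, tdTomato purity and mycoplasma.
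4. Thaw a vial about a week before each coculture, keeping to a consistent passage, ideally five or below.
5. Compare banked and fresh cells side by side in your coculture, since passaging can shift differentiation. Once they match, reduce the colony to a couple of breeding cages.

Make at least three independent banks, because repeated thaws from one pool are not biological replicates. That could bring you from 72 experimental mice and twelve sorts a year to about 18 mice and three sorts.

If your assay needs primary spheres, keep the current method and trim it. Breed with homozygous reporter mates so that every Cre-positive pup is usable, and use both sexes. Try three days of tamoxifen in a small group, keeping it only if the labeled fraction holds. Filtering and concentrating the sample to around five million cells per mL may also shorten the sort.

If the red label only serves to distinguish the cells in coculture, and GFAP lineage doesn't matter, use a constitutive red reporter mouse. That removes both tamoxifen and sorting, even for primary spheres.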